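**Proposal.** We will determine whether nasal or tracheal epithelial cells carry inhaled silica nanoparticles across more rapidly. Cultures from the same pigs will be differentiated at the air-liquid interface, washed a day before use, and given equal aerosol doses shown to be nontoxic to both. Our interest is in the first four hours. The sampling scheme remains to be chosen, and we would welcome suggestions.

**Review.** Cell damage would be the customary objection, but your doses are nontoxic.

I would question whether equal delivery means equal access. If subjects differ in how readily a stimulus reaches them, that difference enters the score and is attributed to what happens afterwards. Perception researchers encounter this when one mask obscures some symbols more than others. A judgement that groups the obscured symbols looks superior, probably because blankness itself suggests the answer.

For you, access depends on the fluid that each tissue rebuilds after washing. Alveolar lines can differ severalfold in its depth, and a deeper layer probably delays gold through dilution and a longer path. Whether this holds for airway cultures and silica needs checking, but you risk declaring the wetter tissue's cells slower.

Please measure surface liquid depth on about ten spare inserts per tissue at exposure time, without rinsing. Confocal imaging is preferable if the layer is viscous or below 10 µm. Add any deposited liquid, and estimate starting concentration in µg/mL as 10 × dose (ng/cm²) / total depth (µm). At early times and at 24 hours, collect two apical rinses separately from cells and basal medium. If the deeper culture holds silica on top for longer, vary its depth, recheck the barrier and see whether the delay follows.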